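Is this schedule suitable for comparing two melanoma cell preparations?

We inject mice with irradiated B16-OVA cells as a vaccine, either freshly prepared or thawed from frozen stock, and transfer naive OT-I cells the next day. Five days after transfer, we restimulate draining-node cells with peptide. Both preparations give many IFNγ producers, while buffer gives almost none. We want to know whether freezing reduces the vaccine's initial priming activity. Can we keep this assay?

Keep it. A next-day transfer causes trouble when it is used to represent priming by an established tumor. Dying injected cells probably stimulate antigen-presenting cells, whereas settled melanoma nodules can trigger recognition with little IFNγ, even while their nodes remain free of tumor.

You are testing an irradiated vaccine. The response to freshly injected, dying cells is exactly what you want to measure, and you are making no inference about established nodules.

Match the cell dose, irradiation, injection site and OT-I number, and randomize mice between preparations. Harvest everyone at the same interval, restimulate for five hours with a secretion inhibitor, and include wells without peptide. Calculate IFNγ-positive donor cells per node for each animal. Then estimate the frozen-to-fresh ratio with its confidence interval, and compare the lower bound with a minimum acceptable ratio chosen beforehand.

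Responses to injected tumor cells differ among laboratories and antigens, so verify the result with an independently prepared batch. If that also passes, you can reasonably use frozen stock for this purpose.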